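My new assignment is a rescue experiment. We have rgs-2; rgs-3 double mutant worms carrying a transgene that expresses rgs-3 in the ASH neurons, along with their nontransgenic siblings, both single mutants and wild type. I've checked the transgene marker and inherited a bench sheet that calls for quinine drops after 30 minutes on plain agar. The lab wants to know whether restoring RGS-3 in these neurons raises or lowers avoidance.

What would successful rescue look like? The transgenic worms should resemble rgs-2 singles, which turn from defective to hypersensitive by about half an hour without food. Their double mutant siblings should take 45 to 60 minutes. Following the sheet, I might conclude that RGS-3 boosts sensitivity, when it had simply brought the switch forward.

I therefore need all five groups at 10, 30, 45 and 60 minutes, with staggered transfers and no animal reused. Wild type belongs at each wait because its own response fades. I'll give buffer, 1 mM and 10 mM quinine, counting reversals within four seconds for at least 40 worms per condition, spread over three days. Partial rescue will take more animals.

Next I'll subtract the matching wild-type fraction, graph each dose against time and test whether genotype and time interact, going past an hour if anything is still rising. Rescue would mean that the transgenic curve shifts toward the rgs-2 curve. These timings aren't widely established, so I'll check them against my nontransgenic groups.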